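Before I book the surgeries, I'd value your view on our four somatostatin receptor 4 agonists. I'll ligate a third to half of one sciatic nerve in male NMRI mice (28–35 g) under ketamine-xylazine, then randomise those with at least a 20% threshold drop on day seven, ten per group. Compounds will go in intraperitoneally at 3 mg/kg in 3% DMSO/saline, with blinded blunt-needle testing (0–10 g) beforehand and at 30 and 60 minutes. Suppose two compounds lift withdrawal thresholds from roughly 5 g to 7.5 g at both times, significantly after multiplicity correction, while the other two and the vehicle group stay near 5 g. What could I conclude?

I'll start with what the mice receive besides the agonists. DMSO can affect nociception, but assuming 10 ml/kg, a 3% solution delivers roughly 0.3 g/kg, which I'd expect to do little. Restraint and injection can also cause brief stress analgesia. To explain this result, either would have to add 2.5 g in just two groups, yet the vehicle mice get the same solvent, injection and repeated probing and stay near 5 g. That flat response also argues against a solvent effect masking the other two compounds. Ketamine and xylazine will have cleared long before day seven, and any lasting influence on the neuropathy is shared across the randomised groups.

Then I wonder about the compounds themselves, since withdrawal is a movement and a sedated mouse may tolerate more force. Nothing described points to that, and reduced hypersensitivity is the expected effect of activating this receptor, so I think it the less likely explanation. Testing the opposite paw in the same sessions, with a brief rotarod check on any hits, would address it cheaply.

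I'd book the surgeries. With that result, I'd conclude that two compounds, at 3 mg/kg intraperitoneally, reduce established mechanical hypersensitivity after partial sciatic ligation in male mice at 30 and 60 minutes, raising thresholds by about 50%. Pre-surgery baselines will tell you how complete that reversal is. I'd call the other two inactive at this dose and these times, which could reflect exposure or potency. Showing that somatostatin receptor 4 mediates the effect would be a follow-up, for example in knockout mice.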